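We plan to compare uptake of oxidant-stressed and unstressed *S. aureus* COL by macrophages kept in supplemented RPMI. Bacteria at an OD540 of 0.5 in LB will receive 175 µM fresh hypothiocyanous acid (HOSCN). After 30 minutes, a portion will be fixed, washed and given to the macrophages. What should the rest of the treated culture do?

Two media appear in this plan, and a dose that works in one setting can fail in another. With HOSCN, COL is unexpectedly harder to stall in supplemented RPMI than in rich LB, and even 250 µM barely delays it. The reason is unknown, but for that to affect you, living bacteria would have to be grown or treated in RPMI.

Yours meet it only after fixation, and the remaining culture never meets it. Expect that culture to lag for between one and two hours, then regain its normal growth rate. Your 30-minute sample falls well inside the stall, so go ahead with 175 µM in LB.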